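An entomologist who tosses a dormant darkling beetle and sees it drop would naturally assume that it cannot fly. Yet such beetles can take wing from a wet tile ringed with water. They probably lack only a motive, which the wetness supplies.

A microbiologist might similarly dismiss a fatty acid synthesis inhibitor because *Cryptococcus neoformans* grows through it in room air. With 5% carbon dioxide, as in tissue, the same compound can stop growth, possibly because the membrane changes.

Each negative answer holds only while a particular pressure is absent.

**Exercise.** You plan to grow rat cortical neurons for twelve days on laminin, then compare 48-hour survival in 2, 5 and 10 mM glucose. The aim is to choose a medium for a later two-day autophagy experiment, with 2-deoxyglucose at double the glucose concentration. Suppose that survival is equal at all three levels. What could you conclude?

**Solution.** You could conclude that all three support otherwise untreated neurons for two days. The comparison lacks the inhibitor, just as the toss lacks water and the air lacks carbon dioxide. It may therefore understate the glucose requirement, and you might attribute to autophagy signalling what really belongs to cell death.

In mouse hippocampal cultures, glucose levels that suffice alone can become inadequate with 2-deoxyglucose. A constant 1:2 ratio doesn't prevent this: 10/20 mM can leave survival intact, while lower pairs kill more cells with less drug. Survival may depend on a minimum residual flux. For rat cortex this is a suspicion, and those concentrations are only a starting point.

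To settle it, run 10/20, 5/10 and 2/4 mM beside controls with matching glucose and mannitol in place of inhibitor. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, using several independent preparations. If the suspicion is right, the gap between mixture and control should widen as glucose drops. Choose a pair with no gap, and confirm it at 72 hours.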